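Dear student,

A hasty reader of brain scans, seeing one group's signal stay high through repeated stimuli, would say that it adapts less. But each response is followed by a dip that subtracts from later ones, and shallower dips alone will keep the signal up.

Rarity maps mislead similarly. They give most weight to species with small ranges, but scanty collecting also makes a range look small, so poorly known species create false hotspots. Both measures quietly absorb a second quantity. Now consider your plan.

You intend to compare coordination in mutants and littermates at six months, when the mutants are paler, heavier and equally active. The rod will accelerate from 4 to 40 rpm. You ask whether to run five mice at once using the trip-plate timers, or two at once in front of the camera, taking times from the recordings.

Your second quantity is time spent clinging to the turning rod. It props up latency as shallow dips prop up the signal, or missing records inflate rarity. Heavier mice may cling less well, so the timers could make competent walkers look uncoordinated.

Use the camera. From each trial, take the time of the first full passive rotation, the number of rotations and the fall time. A mapmaker wants to suppress the extra contribution, but you should keep yours, since stopping at the first rotation could remove a true genotype difference. Suspect coordination if the groups part before that rotation. If they part only afterwards, suspect holding on, and examine weight and grip strength.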